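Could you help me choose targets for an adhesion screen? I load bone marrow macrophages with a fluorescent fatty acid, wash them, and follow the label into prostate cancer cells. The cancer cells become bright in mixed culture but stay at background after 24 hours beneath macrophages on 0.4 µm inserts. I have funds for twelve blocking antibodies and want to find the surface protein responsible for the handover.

Before buying antibodies, test whether the cells need to touch. Your inserts may also hold back large microvesicles and released lipid droplets, so the screen could be chasing a contact requirement that does not exist.

1. Culture labeled, washed macrophages in dye-free medium for about 24 hours.
2. Spin that conditioned medium at 300 × g for five minutes, keep any floating lipid, and confirm microscopically that it is free of cells. Do not filter, freeze, or spin it harder.
3. Give cancer cells about 500 µL per well of a 24-well plate. Alongside, test a separate portion filtered at 0.4 µm, the final donor wash, and inserts at the same donor-to-recipient ratio.
4. Image at 6 and 24 hours, checking internalization with confocal stacks.

If unfiltered medium labels cells above the wash control, contact is unnecessary, and your money is better spent on release and uptake. A loss after filtration hints at large carriers, which you would need to isolate and image. If only direct co-culture works, the adhesion screen becomes a reasonable next step.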